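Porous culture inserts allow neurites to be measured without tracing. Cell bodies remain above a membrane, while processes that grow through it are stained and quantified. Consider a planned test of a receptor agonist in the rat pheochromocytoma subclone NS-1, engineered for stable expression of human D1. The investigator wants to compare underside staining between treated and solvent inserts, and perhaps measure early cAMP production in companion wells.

An insert collects neurites regardless of what prompted them. In this line, dopamine produced by the cells activates D1 and causes outgrowth, so solvent inserts do not represent the unstimulated state.

Add 10 µM reserpine to the medium on both sides of the membrane to deplete that dopamine. Prepare inserts with vehicle, test agonist, or 10 µM SKF81297, the positive control that restores outgrowth under reserpine. Stain at 48 hours and subtract the reserpine-plus-vehicle signal from each agonist signal. Additional inserts of untreated parental and untreated D1 cells reveal the background and the portion eliminated.

Cultures can be propagated and seeded in 10 µM haloperidol, with thorough washing the following day. They extend neurites unaided once washed, so reserpine remains necessary.

Would the cells' dopamine also raise the baseline of a brief cAMP measurement? Quite plausibly, given that D1 signals through cAMP. Set up those companion wells both with and without reserpine, and run the insert comparison in reserpine from the outset.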